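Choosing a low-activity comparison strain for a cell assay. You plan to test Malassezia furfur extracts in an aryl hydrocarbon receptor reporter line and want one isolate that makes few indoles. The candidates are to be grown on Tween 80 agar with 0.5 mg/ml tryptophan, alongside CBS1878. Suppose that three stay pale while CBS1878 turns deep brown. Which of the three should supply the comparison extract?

None qualifies yet. Tween 80 agar can make a capable producer look poor. CBS14141 appears weak there at this dose, although it browns on peptone-free modified Dixon (mDixon) agar and makes a range of indoles in the corresponding broth. CBS1878 browns on either agar, so its success doesn't clear your candidates.

To check them, prepare peptone-free mDixon from 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Plate equal inocula on this and Tween 80 agar side by side, each with and without 0.5 mg/ml L-tryptophan, at 30 °C. Read them on day 8. Tryptophan-dependent browning on mDixon, with a pale Tween 80 plate, means that the original screen underestimated the isolate.

Many indoles are colourless, so test the candidates that remain pale as well. Grow them in peptone-free mDixon with and without tryptophan, and run both extracts through your reporter assay. Select the comparison strain by its measured low activity, or screen further isolates if all three are active.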